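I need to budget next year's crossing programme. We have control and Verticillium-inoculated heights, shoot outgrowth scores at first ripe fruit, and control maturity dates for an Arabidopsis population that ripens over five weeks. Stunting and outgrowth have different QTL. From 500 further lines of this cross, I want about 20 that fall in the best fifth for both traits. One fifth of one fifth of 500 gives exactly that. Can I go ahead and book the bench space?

Hold the booking until you have estimated how strongly maturity ties the two traits together. Multiplying the fractions assumes independence, which different QTL do not guarantee. Slow lines can be both more stunted and less colonised, making lines that keep their height and exclude the fungus scarcer than you expect.

In your existing data, let D be control days to maturity, H the ratio of inoculated to control height, and C the outgrowth score. Timing alone predicts a correlation of r(H,D) × r(C,D). Compare this with the observed r(H,C), separately for each experiment, and bootstrap lines for an interval.

Next, simulate pairs of scores across that interval and count those in both the highest fifth for H and the lowest fifth for C. With roughly normal scores and a correlation near +0.3, expect only about half your target, so you would need around 1,000 lines.

Use your own estimate, because the size and sign are not established across crosses and stunting shifts with season. Budget for plating too, since a shortlist based on height could be enriched for heavily colonised lines.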